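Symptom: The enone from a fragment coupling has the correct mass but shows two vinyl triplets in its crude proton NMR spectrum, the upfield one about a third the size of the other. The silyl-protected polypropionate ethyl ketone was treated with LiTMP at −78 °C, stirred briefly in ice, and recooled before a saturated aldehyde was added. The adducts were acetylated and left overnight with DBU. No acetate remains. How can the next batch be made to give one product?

Likely cause: The smaller signal is probably the Z enone, and the ice bath is the first suspect. Complex ethyl ketones enolized above −30 °C can give about 3:1 E/Z two steps later. Adjusting the elimination seems natural, but it cannot be assumed to converge on E. Neither extra DBU nor recooling the enolate is a dependable repair.

Remedy: Fit an internal probe. Add LiTMP (2 equivalents) dropwise to the ketone in THF (about 0.05 M) at −78 °C and stir for 30 minutes. Warm only to −50 °C for 20 minutes, then return to −78 °C before adding the aldehyde (1.5 equivalents). Pool the adducts, acetylate and eliminate as before. The existing batch will need an isomer separation.

Check: Integrate the crude β-vinyl signals. E normally lies downfield, near δ 6.6, and shows an NOE between the α-methyl and γ-protons. The temperature effect is known for few substrates and its mechanism is unproven, so confirm it by taking small warm and cold runs through to the enone.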